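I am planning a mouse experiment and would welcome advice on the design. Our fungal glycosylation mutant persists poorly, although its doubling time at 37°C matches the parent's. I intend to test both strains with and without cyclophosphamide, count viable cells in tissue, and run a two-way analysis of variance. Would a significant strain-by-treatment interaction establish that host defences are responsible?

It would not, because drug-induced cooling could produce the same interaction. Cyclophosphamide can lower body temperature about 1°C, sparing a mutant that tolerates 37°C but fails near the normal night-time peak of almost 38°C.

Start by measuring mutant-to-parent growth ratios at 36, 37, 38 and 39°C, alongside agar spots. Monitor core temperature in both arms through light and dark phases. If the mutant does relatively worse at untreated temperatures, add a treated arm warmed to control values. Persisting rescue supports immunity or another drug effect, while lost rescue supports cooling, an explanation so far only inferred.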